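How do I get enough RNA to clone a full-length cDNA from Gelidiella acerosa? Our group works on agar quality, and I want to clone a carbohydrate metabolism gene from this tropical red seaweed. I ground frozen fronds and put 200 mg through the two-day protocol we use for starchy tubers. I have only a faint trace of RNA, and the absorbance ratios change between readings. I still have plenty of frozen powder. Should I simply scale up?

Best answer: Weak extracts like yours often arise because RNA is lost during the extraction itself. Every transfer and precipitation leaves some behind, and RNases damage it until they are inactivated. Your wandering ratios may just reflect dilution, as they are unreliable under roughly 80 ng/µL.

If your tuber protocol is CTAB with lithium chloride, change the chemistry before scaling up. People choose it for fear that polysaccharide will clog a column, but among seaweeds it mostly pays off in browns, probably because of their phenolics and alginate. In an agar-producing red, rapid guanidine lysis and silica binding usually bring back around fourfold more RNA or better. It also tends to be less fragmented, which matters for full-length cDNA. Specialist polysaccharide kits can do poorly, and phenol offers no clear gain.

A regular plant RNA column kit will serve, or you can do this:

1. Add 0.5 mL of 8 M guanidine hydrochloride containing 20 mM MES and 20 mM EDTA to 150–200 mg of unthawed powder, and immediately vortex for a minute.
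2. Pellet the debris at room temperature for five minutes at 15,000 g.
3. Take only the clear liquid, mix it 1:1 with absolute ethanol, and pass it through a silica RNA column at 8,000 g for a minute.
4. With the same settings, run through 400 µL of 3 M sodium acetate once and 500 µL of 70% ethanol twice.
5. Give the empty column five minutes at 13,000 g, then collect the RNA in 20 µL of water.
6. Digest residual DNA with DNase before reverse transcription.

Only a couple of agar producers support this advice, so check yours with three preps from a single powder. Once yield is sufficient, judge by integrity, aiming for 28S/18S of 1.0 or more and absorbance ratios around 2. If you later move to a carrageenan producer such as Chondrus, try both chemistries, because CTAB can do better there.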